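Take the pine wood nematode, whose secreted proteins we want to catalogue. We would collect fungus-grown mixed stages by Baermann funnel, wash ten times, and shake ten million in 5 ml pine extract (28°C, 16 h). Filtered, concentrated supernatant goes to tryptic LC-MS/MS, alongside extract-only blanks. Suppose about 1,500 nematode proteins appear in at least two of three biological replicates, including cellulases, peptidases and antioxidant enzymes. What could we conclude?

My first question is what the handling does to the worms. The Baermann funnel selects moving animals, and ten washes should remove most soluble fungal material, although pelleting may injure a few worms. The pine extract supplies host cues, but its phenolics can bind proteins, and filters and concentrators adsorb some more. Those effects mostly shorten the list, so absence from it means little. The blanks cover the extract's own contribution, and residual fungal or bacterial proteins should rarely match several nematode peptides.

The blanks cannot reveal leakage from the worms. At very roughly 0.1 µg per animal, I have about a gram of nematodes in 5 ml, containing perhaps 100 mg of protein. Rupture of even 0.1% could release up to 100 µg, which is ample for mass spectrometry, and similar damage would recur in each replicate. Crowding could also limit oxygen. However, this species is hardy, pine is its natural habitat, the suspension is shaken, and a dead worm's cuticle retains much of its contents. I therefore would not expect wholesale lysis, but I would expect some abundant body proteins on the list.

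Could leakage explain the interesting hits? Cellulases are established gland secretions in this nematode, so finding them fits real secretion. Peptidases and antioxidant enzymes include both secreted and intracellular members, so I would judge them individually.

I would conclude that we have a reproducible catalogue of about 1,500 proteins released under these conditions, a useful candidate secretome consistent with cell wall digestion, protein breakdown and protection against oxidants. It does not establish that each is actively secreted, induced by pine or needed for disease. To rank the candidates, I would check viability after soaking and favour proteins with signal peptides and enrichment over whole-worm lysate, using myosin and ribosomal proteins to gauge leakage.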